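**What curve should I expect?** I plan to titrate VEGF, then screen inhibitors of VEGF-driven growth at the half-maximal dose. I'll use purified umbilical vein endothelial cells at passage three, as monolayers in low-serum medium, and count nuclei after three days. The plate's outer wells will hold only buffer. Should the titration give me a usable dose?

**Best answer:** Edge evaporation is the usual worry, but your buffer wells take care of that.

More interesting is your reliance on one background condition, which can conceal effects that need a different cue or load. That happens in 3D stem-cell vascular cultures. They build networks without added VEGF and FGF2, probably by making their own, yet a drug can abolish vessels with those supplements and spare them without. Such cultures need screening in both media.

Your purified monolayers lack that independence. They need added growth factor, and your titration supplies the very signal you want to inhibit. Expect cell numbers to rise with VEGF towards a plateau. Fit the curve, take the half-maximal dose, and screen there against vehicle controls as planned.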